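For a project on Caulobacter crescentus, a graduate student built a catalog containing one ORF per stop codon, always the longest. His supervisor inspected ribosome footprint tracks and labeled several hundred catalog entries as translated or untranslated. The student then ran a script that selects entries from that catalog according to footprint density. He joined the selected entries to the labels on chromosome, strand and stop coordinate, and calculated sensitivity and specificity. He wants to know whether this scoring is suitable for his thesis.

The scoring is suitable. The question to ask of any join on stop coordinates is whether two ORFs of very different lengths could be treated as the same gene. That happens when a program is free to choose among start codons. Ribo-TISH, for example, often picks a short stretch at the end of a bacterial gene, and a stop match then credits it with the entire gene. In that setting, one would require about 70% overlap in both directions and compare loose and strict cutoffs to reveal truncation.

Here, both predictions and labels come from a catalog with exactly one ORF per stop. Two entries with the same stop are the same entry, so their lengths are identical. Adding an overlap requirement would remove none of his matches.

He should keep the join. Sensitivity is the fraction of translated entries that the script selected, and specificity is the fraction of untranslated entries that it passed over. His methods section should describe the catalog, so that readers can see that the scores concern translation status for fixed ORFs.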